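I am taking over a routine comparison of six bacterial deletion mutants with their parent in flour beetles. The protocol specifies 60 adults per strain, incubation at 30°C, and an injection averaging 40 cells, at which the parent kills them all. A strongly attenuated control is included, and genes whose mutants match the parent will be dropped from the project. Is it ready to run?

The obvious worry is that some beetles will receive no bacteria, but with a Poisson mean of 40 that chance is negligible.

What concerns me more is discarding candidates on a test that the reference passes every time, with an unknown margin. If the margin is wide, much function can be lost before the result changes. Mice can behave normally with a receptor missing from many neurons in the relevant brain region, possibly because the others carry the task.

My mutants might likewise retain enough virulence to kill on schedule, and I would drop real contributors. The control only proves that I can see large defects. In flies, a few dozen cells can hide attenuation that emerges just below the fully lethal dose. I can only suspect this in beetles, so I need a pilot.

I will try the parent at about 40, 13 and 4 cells, seeking 90–95% mortality. Then I will run all strains at that level and threefold above, with plated dose checks and longer observation. No gene gets dropped until its mutant matches the concurrent parent at the lower dose too.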